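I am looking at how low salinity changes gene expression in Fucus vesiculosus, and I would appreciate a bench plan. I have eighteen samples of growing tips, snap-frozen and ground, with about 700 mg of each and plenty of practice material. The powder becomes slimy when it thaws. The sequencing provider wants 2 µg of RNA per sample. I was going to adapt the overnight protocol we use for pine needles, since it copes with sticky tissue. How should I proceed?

Your pine needle approach, assuming it is CTAB with lithium chloride, is the right starting point. Choosing it merely because tissue is sticky goes wrong with agar-producing red seaweeds, where quick guanidine lysis and a column recover several times more RNA. Fucus, however, is a brown seaweed. Its abundant phenolics and alginate tend to defeat columns, so go ahead with CTAB, using chloroform and no phenol.

A conventional version runs as follows. Handle the mercaptoethanol and chloroform in a fume hood.

1. Prepare RNase-free buffer containing 2% CTAB, 2% PVP, 2 M NaCl, 25 mM EDTA and 100 mM Tris-HCl at pH 8. Add 2-mercaptoethanol to 2% just before use.
2. Disperse 150–200 mg of frozen powder in 1 mL of buffer warmed to 65 °C, and incubate for ten minutes with occasional mixing.
3. Shake with an equal volume of chloroform:isoamyl alcohol (24:1) and centrifuge at 12,000 g for ten minutes. Collect the upper phase and repeat the extraction.
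4. Add one third of a volume of 8 M lithium chloride to the final aqueous phase and leave it overnight at 4 °C.
5. Collect the RNA at 15,000 g for thirty minutes at 4 °C. Rinse the pellet with 70% ethanol, air-dry it briefly and dissolve it in 20–30 µL of RNase-free water.
6. Remove genomic DNA with DNase before submitting the samples.

Begin with three replicates from a single batch of practice powder, because recovery can vary with species, season and condition. Several micrograms per extraction is a reasonable expectation. Check integrity separately from yield, aiming for 28S/18S of no less than 1.0. Purity ratios should be around 2, but do not lean on them if the concentration is below about 80 ng/µL. If the pilot passes, process all eighteen samples the same way, with salinity treatments balanced across extraction days.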